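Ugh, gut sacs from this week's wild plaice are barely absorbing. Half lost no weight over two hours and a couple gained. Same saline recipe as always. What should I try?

My best bet is the fish, since capture stress and net damage can leave the gut transporting poorly. Give the rest one to two weeks in flowing seawater near their capture temperature, then use undamaged ones, unfed for two or three days. Check the collection salinity too, as fish from brackish water absorb less.

Meanwhile, remake the saline and measure pH after gassing. Use the same saline on both sides, or match them within about 5 mOsm/kg, because a hyperosmotic filling could explain the gains. Check that the gas is your usual mix and the bath is near holding temperature, and get the tissue into gassed saline within minutes.

Weighing noise can also hide slow absorption. Blot and weigh one sac five times, and if the spread rivals your usual loss, run for four hours. Allow 30 minutes for initial swelling, then weigh half-hourly and fit a slope.

The quickest way to separate these is to run a new fish alongside a long-held one, if you have any, in both old and fresh saline, alternating gut regions. If only the new fish fails, rest the batch. If everything fails, suspect gas or temperature.

If rested fish still won't absorb, try an Ussing chamber, where low resistance suggests damage and little response to mucosal bumetanide suggests weak salt uptake.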